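Dear student,

A fruit fly with two copies of the mini-white reporter can have far more than twice the eye pigment of a fly with one. Nobody knows why. A geneticist who assumes doubling will underestimate any silencing caused by pairing the copies. Fix a baseline by assumption, and its error becomes part of the effect you report. Now to your project.

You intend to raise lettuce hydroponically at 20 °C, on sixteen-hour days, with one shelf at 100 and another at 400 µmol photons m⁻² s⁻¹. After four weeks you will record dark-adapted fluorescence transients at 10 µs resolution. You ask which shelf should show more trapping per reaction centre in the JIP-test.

Your version of the doubling is the test's assumption that photosystem II units share no excitation, and your version of the silencing is trapping. Sharing flattens the early fluorescence rise, so trapping is underestimated. Orchids seem to share more in dim light. If lettuce does too, which needs checking, the dim shelf could rank lower while actually trapping more per centre.

Growth light may thus create or reverse your difference through connectivity. The geneticist needs a control line, but you can estimate the correction from each trace. Take fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm). Find W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50), then the curvature C = (WE−W)/[VJ×W×(1−WE)]. Multiply that trace's fluxes by 1 + C, treat the products as model estimates, and bring me the shelf comparison tested both ways.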